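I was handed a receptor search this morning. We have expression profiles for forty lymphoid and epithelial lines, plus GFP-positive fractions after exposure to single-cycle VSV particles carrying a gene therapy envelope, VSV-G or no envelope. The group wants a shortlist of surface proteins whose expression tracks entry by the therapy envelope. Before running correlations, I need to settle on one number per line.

Ordinarily I would remove VSV-G failures and divide by VSV-G, but that mixes its entry requirements into my receptor search. A line blocking only VSV-G could be my most informative positive, and a weak denominator would create a false outlier. I will retain lines where either envelope reproducibly beats envelope-free background, since either demonstrates a working core. Wholly negative lines stay unresolved. I will correlate the therapy envelope's own background-corrected titre, logged relative to one susceptible line. Evidence for such selective blocks is limited, so I will verify therapy-only positives with blocking antibody.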